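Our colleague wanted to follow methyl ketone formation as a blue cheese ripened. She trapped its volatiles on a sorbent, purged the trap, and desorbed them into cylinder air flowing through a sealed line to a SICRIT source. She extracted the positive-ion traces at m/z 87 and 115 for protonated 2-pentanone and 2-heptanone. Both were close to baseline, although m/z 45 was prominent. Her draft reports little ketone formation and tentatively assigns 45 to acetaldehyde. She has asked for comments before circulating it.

These traces cannot show that the ketones are absent. Purging the trap and using cylinder air probably left very little water in the source. The main proton donor can then become m/z 29, probably N₂H⁺, which releases about 320–350 kJ/mol on protonating a small ketone, against 120–150 for H₃O⁺. Nearly all the MH⁺ can fall apart, as though collision energy had been applied. Both target ketones give 45 this way, so the supposed acetaldehyde may be the very material she is seeking. Searching for NO⁺ adducts is unlikely to rescue the data.

She should record a blank down to m/z 10, where 29 alongside 30 and 32 would confirm dry conditions. She should then repeat the measurement with about three quarters of the inlet flow bubbled through pure water, equilibrated for eight minutes or more, and calibrate at that fixed humidity.

This behaviour is established for only a few compounds. She can check it by comparing dry spectra of her standards with product spectra of their humid MH⁺ ions, starting near 20 V in argon.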